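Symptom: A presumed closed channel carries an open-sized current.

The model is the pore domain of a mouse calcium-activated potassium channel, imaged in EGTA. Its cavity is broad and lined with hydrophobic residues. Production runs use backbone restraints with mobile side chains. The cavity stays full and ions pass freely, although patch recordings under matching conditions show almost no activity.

Likely cause: The restraints may be propping the cavity open. Drying can require a small inward movement of the inner helices, which mobile side chains cannot supply.

Remedy: After the cavity fills, remove all protein position restraints. Simulate without voltage for at least 200 ns, until water count and helix spacing settle, then measure current while still unrestrained. Process a known open structure identically. Classify the relaxed pore as non-conducting only if both water and current drop far below that control. It need not empty completely. This alone does not identify the physiological closed state.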